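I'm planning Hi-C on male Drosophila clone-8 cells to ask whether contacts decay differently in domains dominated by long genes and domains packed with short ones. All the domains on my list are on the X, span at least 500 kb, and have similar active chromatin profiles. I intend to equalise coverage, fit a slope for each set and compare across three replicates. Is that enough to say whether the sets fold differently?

Yes, that design answers your question.

The X in clone-8 cells does need extra care when you compare it with paired chromosomes. It has no homolog beside it, and its contacts decay slightly more slowly even at equal depth. In that comparison, you could mistake an effect of lost pairing for gene regulation.

Your two sets, however, sit on the same single X. Both are unpaired, so there is no pairing difference to control for. You have also matched their chromatin state, which matters because active regions decay more slowly than inactive ones.

Downsample raw reads to equal coverage, make 25 kb bins, and balance the X with its first two diagonals excluded. For each set, use contacts with both ends inside one domain and take the median signal P at each separation s. Then fit log P = a + b log s over 50–375 kb in each replicate. If the gap in b exceeds the variation among replicates, conclude that the sets fold differently. If it does not, report no detectable difference at this scale.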